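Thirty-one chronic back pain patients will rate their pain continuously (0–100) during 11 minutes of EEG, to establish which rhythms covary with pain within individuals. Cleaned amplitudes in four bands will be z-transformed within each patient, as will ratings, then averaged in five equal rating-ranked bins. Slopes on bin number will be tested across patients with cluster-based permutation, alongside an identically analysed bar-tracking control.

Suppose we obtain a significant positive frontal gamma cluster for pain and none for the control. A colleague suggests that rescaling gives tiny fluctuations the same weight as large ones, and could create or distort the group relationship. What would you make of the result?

The z-transformation does put a patient whose pain varies by three points on the same footing as one whose pain varies by thirty. To create a group effect, however, it would have to push slopes in a consistent direction, and subtracting a mean and dividing by a positive number cannot do that. Each patient's ratings keep their order, so the same samples fall into the same bins, and each gamma slope keeps its sign. If tiny fluctuations are just noise, those patients contribute slopes scattered around zero, which tends to dilute the effect. The permutation test also uses the same rescaled values for its null distribution.

Rescaling does change the relative weights of patients, but that suits a question about within-person covariation and stops people with large EEG amplitudes from dominating.

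I would accept the result: frontal gamma amplitude tends to be higher when a patient's pain is higher, with no such relationship detected during bar tracking. Report the slope in standard deviations per rating bin, rather than microvolts per pain point.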